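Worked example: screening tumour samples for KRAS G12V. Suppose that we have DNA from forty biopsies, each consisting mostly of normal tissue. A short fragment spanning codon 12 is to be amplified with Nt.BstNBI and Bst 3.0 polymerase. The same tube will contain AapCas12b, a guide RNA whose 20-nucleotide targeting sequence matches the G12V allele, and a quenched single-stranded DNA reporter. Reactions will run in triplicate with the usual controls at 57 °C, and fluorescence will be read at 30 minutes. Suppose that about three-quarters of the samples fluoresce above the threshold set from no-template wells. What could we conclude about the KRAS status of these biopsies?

Imagine that sequencing later shows most of your positives to be wild type, although the blanks stayed dark and a G12V control lit up. The step those controls cannot see is allele discrimination. Your amplification copies both alleles, so all the specificity rests on Cas12b rejecting one mismatch in twenty bases.

That is a lot to ask. With a full-length guide, Cas12b often tolerates a single mismatch, depending on its position, and single-stranded products from nicking amplification tend to be recognised even less stringently. Every biopsy also supplies plenty of normal DNA. If a sample is 20% tumour and heterozygous, wild-type copies outnumber mutant ones nine to one, so about 11% cross-activity would match the mutant signal. Far less would suffice to clear a no-template threshold, because amplification makes abundant target and each activated enzyme cuts many reporters over 30 minutes. This failure is likely with an unoptimised guide.

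The positive rate points the same way. G12V occurs in roughly a third of pancreatic cancers and a tenth or fewer of colorectal and lung cancers, so thirty of forty would be extraordinary in an unselected set. The dark quarter could simply have had little amplifiable DNA or carried inhibitors. Amplicon carryover is another possibility, but contamination this widespread should usually appear in the blanks too.

You therefore could not assign KRAS status to either the positives or the negatives. Most likely, fluorescence reports that the KRAS fragment amplified, whichever allele was present. Run wild-type genomic DNA at matched and higher inputs alongside mixtures containing 1%, 5% and 20% G12V. Try shorter guides, a repositioned variant base or a deliberate second mismatch until those separate, then set the threshold from the wild-type wells. Include an amplification control for each biopsy, and confirm the calls by droplet digital PCR or deep sequencing.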